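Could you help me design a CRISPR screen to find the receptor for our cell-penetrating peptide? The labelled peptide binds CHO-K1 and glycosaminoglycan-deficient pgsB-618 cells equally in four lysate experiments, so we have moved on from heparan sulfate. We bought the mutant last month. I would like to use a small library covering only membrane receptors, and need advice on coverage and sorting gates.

A receptor-only library could omit the very genes responsible, because heparan sulfate is not yet excluded. Cells that make it can dominate a newly purchased mutant within weeks, erasing the difference between your lysates.

Before ordering guides, repeat the binding assay while staining both lines with the heparan sulfate antibody 10E4. Compare live-cell flow histograms with secondary-only controls. If the mutant contains positives, subclone at 0.5–1 cell per well and compare binding between negative and positive clones. Narrow the library only if verified negative cells still bind equally, above background. Meanwhile, keep the heparan sulfate biosynthesis genes in your design.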